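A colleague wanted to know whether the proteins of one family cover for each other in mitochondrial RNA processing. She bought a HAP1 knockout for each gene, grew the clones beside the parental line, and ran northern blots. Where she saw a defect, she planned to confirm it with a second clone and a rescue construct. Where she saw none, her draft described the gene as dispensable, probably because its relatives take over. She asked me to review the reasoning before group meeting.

The draft assumes that the parental cells express the whole family, and that needs testing first. Wild-type HAP1 can lack detectable FASTKD2 mRNA and protein. Laboratories differ on this, and nobody knows how common it is, so only her own stock can settle the matter.

Deleting a silent gene removes nothing, which would make it look dispensable. Deleting its relative leaves two members missing, which could hide compensation. Second clones and rescue share the same background and would reveal neither problem. I recommended the following work.

1. Measure every family member in the parental stock by RT-PCR and immunoblot. Include an expressing line, such as 143B for FASTKD2, so that a failed assay cannot pass for absence. Blot both whole-cell lysate and enriched mitochondria, with a mitochondrial loading control.

2. For any absent target, withdraw the word "dispensable". Knock it out in an expressing line, or introduce it and compare with empty vector.

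3. For any absent paralog, report the background and limit compensation claims to the expressed members. To isolate the target's contribution, restore the paralog in both parental and knockout cells, or use a line expressing both. A smaller knockout effect after restoration supports compensation.

4. Blot the family and associated processing factors in the clones. Losing one member can lower or raise another, making part of a defect indirect or masking it. Confirm that rescue returns these proteins to parental levels.

5. Compare single and double knockouts for each transcript, scoring precursor and mature RNA, since relatives can cooperate on one RNA and oppose each other on the next.

6. Measure translation before claiming lost function, because a scarce mRNA may still support normal synthesis.

If every member is expressed and the untargeted ones hold steady after editing, she can read her single knockouts in the usual way.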